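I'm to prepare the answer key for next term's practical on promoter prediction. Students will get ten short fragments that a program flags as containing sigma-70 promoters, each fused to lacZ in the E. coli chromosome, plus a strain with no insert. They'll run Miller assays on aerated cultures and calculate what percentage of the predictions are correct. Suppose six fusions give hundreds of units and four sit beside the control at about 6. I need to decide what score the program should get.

My first instinct is sixty percent, but that counts four predictions as wrong without showing that they are. The six strong fusions are fine, since the no-insert strain is a good enough reference at that level. For the rest, I would be assuming that a fragment with no working promoter reads 6. It could read nearer 3, with a real promoter supplying the remainder, and pooling the whole class's replicates would never reveal that. The evidence for this roughly twofold gap comes from a single fragment, so I can't simply halve the control for everybody.

Each of the four needs its own reference, which I'll prepare as follows.

1. I'll locate all the candidate −10 elements directed at lacZ and swap the conserved A at −11 for T, without altering insert length or junctions.
2. For a fragment with several candidates, I'll mutate each alone and also all together.
3. Each bench will assay an intact fusion, its mutants and the no-insert strain at once, all in one host, with a minimum of three independent cultures per strain.
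4. Students will estimate activity as the intact mean minus the fully mutated mean, with a standard error of √(SE₁² + SE₂²) from those two means.
5. They'll score a prediction as confirmed when mutating that element gives a repeatable decrease, whether or not the intact fusion beats the no-insert strain.
6. With no decrease, they'll write "no activity detected from this element". Those fragments will go to a project student for start-site mapping or a repeat without repression, to look for a misplaced or switched-off promoter.

If the mutants are ready by the start of term, I'll score the program from those comparisons. If they aren't, the key will say six confirmed and four unresolved, and full marks will go to students who conclude that at least sixty percent of the predictions are correct.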